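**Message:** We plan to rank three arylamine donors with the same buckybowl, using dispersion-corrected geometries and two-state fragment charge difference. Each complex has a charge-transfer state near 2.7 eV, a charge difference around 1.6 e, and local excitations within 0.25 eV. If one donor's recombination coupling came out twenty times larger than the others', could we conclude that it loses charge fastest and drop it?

**Reply:** Your ranking imposes the same simple structure on every candidate without testing it. Wherever that structure is wrong, the calculated quantity compensates, and a failure of the model looks like a property of the sample. Plant extraction has a similar trap: assume a common final yield, and a weak solvent looks merely slow, when it may be unable to release part of the product.

Your assumption is that nearby excitations contribute nothing. If they mix in, they probably distort the off-diagonal charge difference, and 0.05 e multiplied through your gap gives over 80 meV. You might discard a good donor.

Distance from the ground state doesn't prevent this. Recombination couplings can be exaggerated 30- to 100-fold, although separation couplings move only about threefold in either direction. Matching purity is no reassurance, since one state can be affected and an equally pure one spared.

The evidence varies between laboratories, so test all three complexes. Diagonalize each full charge-difference matrix, ground state included, and rediagonalize the Hamiltonian within neutral and charge-transfer blocks. Add higher states until the couplings level off, then rank by Marcus–Levich–Jortner rates, using relaxed geometries and state-specific solvation for the driving forces.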